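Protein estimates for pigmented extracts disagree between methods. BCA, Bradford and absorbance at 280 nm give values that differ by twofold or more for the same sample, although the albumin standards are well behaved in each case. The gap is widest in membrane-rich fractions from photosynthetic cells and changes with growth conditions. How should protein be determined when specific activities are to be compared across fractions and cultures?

I would remove the pigments by precipitation, dissolve the protein in SDS and use BCA for every fraction. Chlorophylls and carotenoids add absorbance, membranes scatter at 280 nm, lipids and reductants inflate BCA, and Bradford tends to underestimate membrane proteins. Clean albumin standards reveal none of this.

- Mix an aliquot containing 20 to 100 µg of protein with at least four volumes of cold acetone. Leave it for an hour at −20°C, then spin at 15,000 g for ten minutes.
- Wash until the pellet is pale, using 7:2 acetone and methanol for stubborn pigment. Dry only briefly, since hard pellets resist dissolving.
- Dissolve completely in 100 µL of 2% SDS in 0.1 M NaOH, warming if needed. Run BCA for 30 minutes at 37°C, with albumin standards taken through the whole procedure.

Check that two dilutions agree, that an albumin spike is recovered and that the fractions add up to the starting extract. Phycobilins remain attached to protein, so subtract a sample blank without copper if color persists.

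If precipitation gives poor recovery, use the Markwell version of the Lowry assay, which handles membranes directly. For absolute values, calibrate representative samples by amino acid analysis.

Report total activity and activity per cell too, because changes in antenna protein content can shift specific activity without any change in your enzyme.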